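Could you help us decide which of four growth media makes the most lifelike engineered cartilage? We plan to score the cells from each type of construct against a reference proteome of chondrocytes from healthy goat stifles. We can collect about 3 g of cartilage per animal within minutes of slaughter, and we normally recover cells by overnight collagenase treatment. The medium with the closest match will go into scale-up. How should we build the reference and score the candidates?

Build the reference from cartilage that is lightly fixed before digestion. Living chondrocytes remodel their proteins during isolation, gaining stress and ribosome biogenesis proteins while losing FOXO1 and FOXO3. Your usual reference could therefore reward the medium that best imitates a night in collagenase. Brief digestion with translation blocked still leaves degradation and signaling active.

1. Take fixative to the collection site. Immerse roughly 1.5 g of fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then rinse in PBS. Keep to this concentration, as 4% may obstruct cell release and extraction.
2. Prepare the enzymes in high-glucose DMEM containing 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin. At 37°C, give the tissue 1 hour in 0.1% pronase, then agitate it overnight in 0.1% type I collagenase.
3. Filter through 100 µm mesh and centrifuge for 5 minutes at 300 × g. Wash away serum and enzymes with PBS, snap-freeze, and hold at −80°C.
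4. Extract with 5% SDS, 50 mM triethylammonium bicarbonate, nuclease and protease inhibitors. Reduce, alkylate, acidify and load onto S-Trap columns. Add trypsin at 1:10 by weight for 2 hours at 47°C. Data-independent acquisition can reach around 7,000 proteins.
5. For several goats, fix the remaining half only after digestion. Test paired log2 intensities, accepting changes of at least 1.5-fold at Benjamini-Hochberg adjusted P below 0.05. Your reference should retain BNIP3 and CDKN1C and contain far less HMOX1, NOS2 and MMP3. If it does not, reduce the delay and the fragment size.
6. Pilot the constructs separately, because their matrix differs. Once that works, fix them first too, and rank the media by mean absolute difference from the reference in normalized log2 intensity.

Leave surface proteins out of the score, since proteases may trim them. The reference remains an approximation that lacks validation against an undigested proteome, so confirm decisive markers in sections.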